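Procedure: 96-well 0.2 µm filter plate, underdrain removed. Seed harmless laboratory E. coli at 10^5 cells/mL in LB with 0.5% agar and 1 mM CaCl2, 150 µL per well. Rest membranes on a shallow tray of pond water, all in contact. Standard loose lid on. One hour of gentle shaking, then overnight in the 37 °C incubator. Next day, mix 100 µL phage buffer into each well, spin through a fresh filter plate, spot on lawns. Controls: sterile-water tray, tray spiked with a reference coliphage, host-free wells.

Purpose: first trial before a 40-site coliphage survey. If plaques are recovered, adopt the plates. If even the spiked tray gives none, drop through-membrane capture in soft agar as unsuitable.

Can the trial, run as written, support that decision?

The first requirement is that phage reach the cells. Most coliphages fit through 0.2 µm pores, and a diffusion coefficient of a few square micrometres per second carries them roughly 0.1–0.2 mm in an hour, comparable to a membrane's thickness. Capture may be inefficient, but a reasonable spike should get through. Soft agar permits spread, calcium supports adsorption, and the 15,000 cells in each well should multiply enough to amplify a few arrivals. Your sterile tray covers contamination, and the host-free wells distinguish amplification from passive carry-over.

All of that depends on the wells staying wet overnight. The membranes remain on the tray, which protects them from drying underneath, so I need to consider what the loose lid permits above. It lets water vapour out, and it lets air in behind any liquid seeping down towards the lower pond level. Touching a reservoir therefore need not keep a plug at 150 µL.

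That is as far as the physics takes me, and the severity has had to be measured experimentally. Unsealed wells tend to lose volume overnight, and in soft agar phage recovery can fail completely where sealed wells succeed. This has not been tested widely, and either evaporation or drainage might be the cause. I would therefore choose a cover that restrains both, which humid air or breathable film would not do.

Your spiked control has the same lid as everything else, so it could come up empty and trigger rejection of a method that works. The trial as written cannot justify that verdict. Seal each well airtight with adhesive PCR film after seeding, then incubate the plate on the water as planned. Note the starting fill level and confirm that it has held the next day. With that confirmed, you can reasonably apply your decision rule.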